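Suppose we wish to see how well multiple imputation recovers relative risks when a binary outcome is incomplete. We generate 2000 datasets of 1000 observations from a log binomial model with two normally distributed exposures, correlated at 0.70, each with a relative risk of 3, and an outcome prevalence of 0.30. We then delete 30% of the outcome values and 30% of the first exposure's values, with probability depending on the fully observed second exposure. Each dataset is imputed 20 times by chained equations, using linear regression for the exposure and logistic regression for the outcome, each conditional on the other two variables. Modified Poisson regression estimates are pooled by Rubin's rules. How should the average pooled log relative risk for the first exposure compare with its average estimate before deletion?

If this simulation gave the wrong answer while the chains converged and the full-data estimates looked right, where would I look? Deletion depends on an observed variable included in both imputation models, so missing at random holds. Modified Poisson regression fits the correct mean. Provided impossible probabilities are handled by redrawing exposures, it should average near ln 3, or 1.10, before deletion. Capping probabilities instead would shift that benchmark too.

What those checks cannot see is the shape of the imputed relationship. The real outcomes follow a risk that rises exponentially, but the replacements follow a logistic curve. The two are nearly identical when risk is low everywhere. Here, prevalence is 0.30 and two strong, correlated exposures push some people towards a risk of one. In that region the true curve is steepest, while the logistic curve flattens. The fitted logistic model compromises, tending to give too little risk at the very top and too much in the upper middle. It can reproduce overall prevalence while weakening the log-linear slope. Linear imputation of the first exposure adds another mismatch, because its true conditional distribution is not a constant-variance normal with an additive outcome effect.

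Is that large enough to matter? With a rare outcome or weak effects I would dismiss it, but these settings are the opposite, and 30% of outcomes are replaced. If deletion favours high values of the second exposure, the replacements also concentrate where the mismatch is worst. More imputations cannot remove a systematic error, and 2000 datasets will reveal even a modest one.

I therefore expect the average pooled log relative risk to be lower than the average before deletion, biased towards the null. My rough guess is attenuation on the order of a tenth, with the amount depending on exposure variance and the deletion rule. I would add imputation compatible with the log binomial model, plus a complete-case analysis, which should be approximately unbiased here because deletion depends only on a modelled covariate.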